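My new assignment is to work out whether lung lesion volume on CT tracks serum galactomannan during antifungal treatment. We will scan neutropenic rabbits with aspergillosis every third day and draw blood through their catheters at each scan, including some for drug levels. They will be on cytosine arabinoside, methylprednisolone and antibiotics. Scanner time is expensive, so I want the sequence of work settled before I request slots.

A correlation needs a marker that can move. In this preparation, some rabbits sit above a galactomannan index of 3 from before inoculation to the end. Their lesions could shrink while the index stayed put, and I would wrongly blame a poor link between the measures. It can affect up to about one in three, though the evidence goes no further than anecdote.

I suspect false positivity, but the cause is an open question. I'll therefore assay at intake, recheck any positives, and assay everyone again after preparation. An index over 3 rules a rabbit out, while a weaker positive needs another test. Persistent intake positives will prompt supplier and feed checks and screened substitutes, which may or may not rescue my numbers. Later conversions will send me to the drugs, fluids and feed first.

Any high baseline found late removes that rabbit from the correlation, although its drug levels stay. Baseline subtraction would only invent suppression. I'll request slots that leave time to read the second screen, and inoculate only the negatives.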